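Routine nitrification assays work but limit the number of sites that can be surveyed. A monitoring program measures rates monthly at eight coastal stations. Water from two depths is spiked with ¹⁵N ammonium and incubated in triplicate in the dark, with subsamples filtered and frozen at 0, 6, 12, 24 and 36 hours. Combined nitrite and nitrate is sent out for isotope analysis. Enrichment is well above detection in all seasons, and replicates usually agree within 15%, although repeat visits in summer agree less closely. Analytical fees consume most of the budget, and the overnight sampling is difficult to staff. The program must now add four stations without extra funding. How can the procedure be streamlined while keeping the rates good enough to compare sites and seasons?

I would cut to two time points, 0 and 24 hours, and keep both depths, the triplicates and the monthly visits. Twelve stations would then need 144 analyses a month, compared with 240 now, with no overnight sampling. Your signal is strong enough for an endpoint rate, provided that labeled product accumulates roughly linearly.

Check that first with the data you already have. Recalculate past rates using only 0 and 6 hours, then only 0 and 24 hours, and compare each with the full time course by station, depth and season. Agreement within about 10 to 15%, with no bias that tracks site or season, is good enough. Look hardest at summer, when substrate depletion, dilution by regenerated ammonium or growth is most likely to bend the curves. If 24 hours fails, use 6 hours throughout, provided that the winter signal is adequate and it fits the working day.

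Spend some of the savings on a 6 hour point at two rotating stations each month. That adds 12 analyses and keeps a check on linearity. Also measure ammonium's final ¹⁵N fraction there (another 12), because label dilution can lower rates unequally among sites and seasons, even with straight curves and close replicates. If the fraction falls appreciably, track it routinely and calculate rates from its time average. Where it is unmeasured, report apparent rates, since modest differences could reflect dilution alone. Put the rest toward extra summer visits, at 12 analyses each. Close replicates with poorer agreement between visits suggest real short-term variation in nitrification or ammonium turnover, which more bottles on one day cannot capture.

If the added boat time eats into the budget, analyze just one time-zero sample per station and depth, bringing the basic total to 96. Confirm that past time-zero replicates agree, and freeze the others as backups. I would do this before dropping to duplicates, because the third bottle lets you spot a bad endpoint. If neither endpoint proves reliable alone, sampling at 0, 6 and 24 hours everywhere still takes only 216 analyses.

Keep the tracer addition consistent, incubate at in situ temperature, and record actual filtration times. Continue measuring ambient ammonium and nitrite plus nitrate, since both enter the calculation. Finally, recalculate the historical record with your chosen endpoint, and keep any dilution-corrected rates as a separate series, so that the method change cannot masquerade as a trend.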